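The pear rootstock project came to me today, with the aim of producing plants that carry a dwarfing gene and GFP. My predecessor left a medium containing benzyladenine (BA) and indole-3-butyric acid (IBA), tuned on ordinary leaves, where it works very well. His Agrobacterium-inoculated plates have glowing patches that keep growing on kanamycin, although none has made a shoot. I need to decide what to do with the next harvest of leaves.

Patches like these appear when cells receive the gene and divide under selection without organizing into buds. His good regeneration came from uninfected, unselected cells, so it cannot tell me which hormones these patches need. More leaves on the same medium could just give me more callus.

I will therefore redo the hormone comparison after inoculation, with kanamycin present. Changing the auxin itself matters most, since no amount of IBA is guaranteed to substitute for indole-3-acetic acid (IAA). Each gets five doses, 0.1 through 0.5 mg/L, because the window could be narrow. I will pair those with 1.5, 2.0, 2.5 and 3.0 mg/L BA, retain his basal salts and run his recipe alongside. Each pairing stays fixed from preculture until shoots emerge.

How many leaves? About 3/p explants give a 95% chance of one or more successes, so hoping for 2% means 150 per pairing, spread over plates and infection days. I will compare independent GFP shoots per explant inoculated. The case for IAA is thin and comes from grapevine, so pear may prefer something else.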